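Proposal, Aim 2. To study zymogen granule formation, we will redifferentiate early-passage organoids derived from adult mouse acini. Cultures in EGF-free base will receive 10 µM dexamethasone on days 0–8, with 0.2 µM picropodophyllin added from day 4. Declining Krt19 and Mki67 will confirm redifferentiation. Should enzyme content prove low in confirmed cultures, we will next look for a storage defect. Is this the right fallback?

Review. The word "confirmed" rests on measurements that do not test the capacity you need. Restoring a cell involves several changes, and the easily measured ones can be complete while others lag. Red cells stripped of cholesterol and then refilled can regain their full content, yet still lack cholesterol-rich patches at the rim and pass poorly through filters. Nobody knows why the patches stay away, but the bulk assay announces recovery anyway.

Your ductal and proliferation markers would give equally false comfort. You could spend months seeking a storage defect in cells that never strongly expressed the enzymes.

There is a specific reason to expect this. Both compounds act as early triggers in these organoids and become obstacles later, by an unresolved mechanism. Beyond day 4, dexamethasone depresses Amylase and Cpa1 transcripts, and picropodophyllin depresses at least Amylase. You keep the first too long and introduce the second just when it should leave.

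Please change the timing before pursuing storage. Give the two together, at your stated doses, on days 0 and 2. Exchange the medium fully for base without them on days 4 and 6, and define redifferentiation by Amylase and Cpa1 on day 8.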